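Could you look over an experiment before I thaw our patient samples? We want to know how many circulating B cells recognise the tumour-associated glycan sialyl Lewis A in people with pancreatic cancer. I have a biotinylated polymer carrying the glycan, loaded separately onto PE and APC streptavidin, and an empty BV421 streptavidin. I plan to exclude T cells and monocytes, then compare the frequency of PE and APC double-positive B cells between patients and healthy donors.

Your glycan carries α2,3-linked sialic acid, so B cells may capture it through Siglec receptors regardless of antibody specificity. Such cells would survive monocyte exclusion, take both colours and ignore empty streptavidin.

For similarly linked group B Streptococcus capsules, the remedy is to pre-block with 10 µg/mL anti-Siglec-9 and accept only cells showing exactly their assigned two fluorochromes. Start there, adding an unrelated α2,3-sialylated probe in other colours to expose cross-reactive cells. Evidence is limited even for those capsules, so test blockers afresh on split samples, looking for fewer cross-reactive cells while single-glycan binders persist.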